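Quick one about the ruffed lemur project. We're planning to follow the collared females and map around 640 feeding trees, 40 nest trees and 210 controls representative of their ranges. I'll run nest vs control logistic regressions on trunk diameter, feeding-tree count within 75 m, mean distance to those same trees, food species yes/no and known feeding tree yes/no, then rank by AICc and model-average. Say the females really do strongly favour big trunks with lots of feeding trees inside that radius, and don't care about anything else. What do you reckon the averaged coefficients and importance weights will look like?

My first thought is that feeding-tree count and mean distance might measure the same thing and steal weight from each other. But the distance is averaged only over trees inside a fixed circle. For evenly scattered trees, that mean is two-thirds of the radius, about 50 m, whether there are three or thirty. More trees mainly narrow its spread. Clumping could introduce some correlation, but I would need roughly 0.8 or more to obscure a strong count effect, and this geometry makes that unlikely. Empty circles do need separate handling, since coding their undefined distance as zero or 75 m would manufacture a relationship.

Next I ask what else separates nests from controls. Big trees may more often be food species or known feeding trees, so both labels could look attractive alone. Once diameter and count are in the model, though, they should add little under your assumptions. Their overlap with each other mostly widens their own uncertainty, and they are too crude to displace the measurements that actually drive choice.

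I also wonder whether following females reveals more feeding trees near nests than near controls. That could inflate the count slope if mapping concentrated on the nesting period. With controls inside the same followed ranges and a strong real preference, I would expect it to affect the size of that slope more than the ranking.

So I expect clearly positive averaged coefficients for diameter and count, each with an importance weight near 1, and their two-predictor model at or near the top. Mean distance, food species and known feeding tree should have coefficients near zero, particularly with full averaging, and intervals usually spanning zero. Their weights should be roughly 0.27 to 0.5 across all subsets, because a useless parameter costs only about two AICc units. One may land higher by chance, and several models containing an extra predictor will probably sit close to the best.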